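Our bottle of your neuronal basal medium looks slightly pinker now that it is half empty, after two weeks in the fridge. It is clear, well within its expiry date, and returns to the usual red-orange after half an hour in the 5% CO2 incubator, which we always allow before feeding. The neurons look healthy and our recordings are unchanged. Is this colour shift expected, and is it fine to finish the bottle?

Yes, the colour shift is expected, and it is fine to finish the bottle. The medium is buffered with bicarbonate and contains phenol red as a pH indicator. Each time you open it, some CO2 escapes, and the larger air space in a half-empty bottle allows more to leave the liquid. The pH rises slightly and the medium turns pinker. The return to red-orange in 5% CO2 shows that it is re-equilibrating as it should, which fits with your healthy neurons and unchanged recordings.

Your routine is already right, and a few habits will keep the drift small:

- Store the bottle tightly capped at 2 to 8 °C, protected from light.
- Warm only the volume you need, in a vented flask or loosely capped tube in the incubator. Larger volumes may need longer than half an hour.
- If you use bottles slowly, divide the next one into nearly full sterile tubes.
- Once you add supplements, follow their shorter storage period rather than the basal medium's expiry date.

There is no need to adjust the pH with acid. You would only need to replace the bottle if it became cloudy, developed particles, turned yellow in the fridge, or stayed pink-purple after full equilibration.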